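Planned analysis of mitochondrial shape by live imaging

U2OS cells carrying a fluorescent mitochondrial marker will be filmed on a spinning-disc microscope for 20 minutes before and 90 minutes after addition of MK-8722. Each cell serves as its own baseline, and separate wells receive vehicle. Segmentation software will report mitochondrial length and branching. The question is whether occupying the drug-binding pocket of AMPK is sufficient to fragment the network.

The primary analysis will use one concentration, fixed from signalling data before anyone views the films. Picking the most dramatic fragmentation would favour concentrations near 10 µM, where this compound can depress respiration. Shape changes could then reflect mitochondrial impairment or AMP-driven kinase activity.

Sister plates will receive vehicle, phenformin as a stress reference, or a five-point series spanning 0.1 to 10 µM, all for 90 minutes in imaging medium. Lysates will be immunoblotted for phosphorylated ACC, raptor and AMPK Thr172. We will adopt the minimum concentration producing robust substrate signals with little change at Thr172. About 1 µM is a provisional ceiling, since the window is known for few cell types.

Concentrations that increase Thr172 while adding little substrate phosphorylation will be flagged. Because phosphatase protection can produce that pattern too, we will measure oxygen consumption at both flagged and adopted concentrations. Survival throughout filming will not be accepted as evidence of normal respiration.

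Only changes from baseline at the adopted concentration, compared with vehicle, will support a claim of sufficiency.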